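When does a higher score mean more of what you meant to measure?

In fly gut stem cells, a ragged outline can be read as damage from a gene knockdown. However, bigger cells are more ragged anyway, and the death inhibitor DIAP1 can enlarge them for unknown reasons, imitating the defect.

On oil-misted agar, a wide halo around a bacterial colony is read as strong surfactant activity. However, halos also measure travel, and a potent producer can rank low, probably because its poorly soluble peptides stay put. Both scores reward an incidental trait.

**Exercise**

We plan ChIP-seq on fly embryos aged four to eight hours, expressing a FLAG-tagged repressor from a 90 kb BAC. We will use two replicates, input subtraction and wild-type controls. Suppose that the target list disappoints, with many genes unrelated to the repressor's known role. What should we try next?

**Solution**

Ask whether some candidates have an unrelated advantage, because a ranking will favour them regardless of merit. Like large cells or mobile surfactants, the 90 kb represented in the BAC has one: extra copies, whose reads all align to the native locus. These probably magnify background differences until bystander genes appear bound.

Suspect peaks can fill that interval despite both controls, making up perhaps a quarter of a short list. A third replicate won't help, since it carries the BAC too. Cells can be matched for size, but these controls cannot match the added DNA, so filter by position.

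Find the clone's ends and set aside every peak between them, however significant. Derive the motif from the rest. Reinstate only peaks with independent support, such as a strong motif near a distinct summit, and then reassign target genes.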